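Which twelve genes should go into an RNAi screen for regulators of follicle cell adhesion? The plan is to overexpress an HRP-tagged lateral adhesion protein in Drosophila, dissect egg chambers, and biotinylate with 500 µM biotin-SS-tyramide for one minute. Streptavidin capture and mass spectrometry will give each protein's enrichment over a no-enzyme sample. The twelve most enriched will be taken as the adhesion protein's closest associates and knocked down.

Work backwards from the ranking. A protein is enriched when it, or something it is captured with, receives biotin in the presence of HRP. Capture keeps no record of where that happened. Enrichment can therefore stand for proximity only if the biotin was deposited near the bait.

Under the proposed conditions, that premise fails. Lateral HRP baits in follicle cells label mainly the basement membrane, micrometres away, and their own surroundings much more weakly. The no-enzyme sample lacks this label, so dividing by it does not cancel the error. Distant matrix proteins could fill the screen.

Surplus radicals might saturate local targets and travel onward, or a little stray HRP might sit beside the matrix. The cause is unsettled, but less substrate or less time helps in either case. The procedure follows from that.

1. Limit the reaction. Incubate dissected egg chambers in 10 µM biotin-SS-tyramide for 30 minutes, add hydrogen peroxide to 1 mM, and quench after one minute. This places the label at a lateral bait. An alternative, known to work for an apical bait, is 500 µM quenched after 15 seconds.
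2. Inspect position before lysis erases it. Co-stain a portion for bait and biotin, and image the whole epithelial depth without saturating the detector.
3. Examine no-enzyme and no-substrate controls, and resolve any background first.
4. Require most of the biotin to lie at the bait. If a faint lateral trace accompanies a bright basal sheet, go milder or search for stray enzyme.
5. Titrate afresh if you change bait or scale up to whole ovaries. There, 40 µM is workable for lateral baits, though it is not shown to outperform 500 µM.

Confocal overlap does not establish molecular contact, and the effect of milder labelling on yield and proteomic specificity remains open. Pick the twelve genes as candidates, using only material that passes the imaging step.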